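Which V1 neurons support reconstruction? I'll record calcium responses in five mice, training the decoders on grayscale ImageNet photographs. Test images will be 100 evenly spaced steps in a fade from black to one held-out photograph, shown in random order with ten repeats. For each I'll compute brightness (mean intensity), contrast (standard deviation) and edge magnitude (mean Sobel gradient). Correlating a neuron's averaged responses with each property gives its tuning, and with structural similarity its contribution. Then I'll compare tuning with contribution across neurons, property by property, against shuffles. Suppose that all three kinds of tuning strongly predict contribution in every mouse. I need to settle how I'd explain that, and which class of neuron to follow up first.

From a neuron's point of view, every trial presents the same pattern in its receptive field, at a different strength. Adaptation to the preceding image could alter its response, but random ordering and ten repeats should largely average that out.

The decisive problem is the fade itself. Each image is the photograph multiplied by a factor between zero and one. Mean intensity, standard deviation and mean Sobel gradient all scale in direct proportion to that factor, so they are perfectly correlated, apart from rounding. Every neuron consequently receives the same tuning correlation for all three properties. Structural similarity will probably also vary with fade level, allowing tuning to predict contribution simply because both track that level. Shuffling breaks this shared dependence, so beating shuffles does not resolve it.

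The three results are therefore one result repeated: responses covary with the strength of this photograph. They identify no class to follow up first and do not show that the decoder uses those neurons. The next test needs many different photographs, with brightness, contrast and edge content manipulated separately, for example through offsets, contrast scaling and blurring at matched contrast. Tuning should then be fitted jointly, and contribution measured by removing candidate groups from the decoder against size-matched random removals.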